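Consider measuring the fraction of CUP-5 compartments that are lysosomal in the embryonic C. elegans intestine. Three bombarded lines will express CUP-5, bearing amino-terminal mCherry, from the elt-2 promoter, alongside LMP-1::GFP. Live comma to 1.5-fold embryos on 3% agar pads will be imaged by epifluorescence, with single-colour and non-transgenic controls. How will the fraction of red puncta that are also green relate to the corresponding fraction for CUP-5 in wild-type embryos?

The first thing I'd weigh is whether the tag or extra expression could misroute CUP-5. Mucolipins carry sorting signals in their cytosolic tails, so an amino-terminal fusion could interfere. However, these are internal motifs that don't need a free terminus, and monomeric mCherry should leave them usable. Shifting your fraction substantially would require much of the protein to enter other puncta, whereas failed folding or saturated sorting would more likely give reticular or plasma membrane fluorescence. Bombardment usually gives low copy numbers, and agreement across lines of different brightness would argue against overload.

False overlap is the other concern. Gut granules autofluoresce, and epifluorescence superimposes objects at different depths. Your non-transgenic and single-colour controls reveal autofluorescence and bleed-through, while requiring matching shape and focal plane should keep chance overlap modest. These embryos have not begun vigorous twitching, so movement between exposures matters little. Both fluorophores face the cytosol, so lysosomal acidity should not hide the green signal.

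I'd expect your fraction to approximate that for native CUP-5, with most red puncta also green. Any bias is probably a small overestimate from unresolved neighbours. Report it as the LMP-1-positive fraction, since that marker also labels late endosomes.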